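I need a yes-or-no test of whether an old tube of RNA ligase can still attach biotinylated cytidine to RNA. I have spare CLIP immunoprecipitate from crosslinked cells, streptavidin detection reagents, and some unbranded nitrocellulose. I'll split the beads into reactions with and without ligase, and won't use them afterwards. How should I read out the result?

Naturally biotinylated proteins might worry you, but your ligase-free reaction will reveal those. The subtler issue with a blot is that a solid can hold more kinds of molecule than intended, so its signal overstates any one kind. Nitrocellulose can keep non-crosslinked RNA, in amounts that vary by product. That is typically around 8% of a CLIP signal and occasionally 20% or more, which would mislead someone measuring crosslinking.

It matters only if the answer depends on whether the RNA is attached to protein, and yours doesn't. Your membrane may well retain free RNA, but any that gained biotin from the ligase is equally good evidence of activity. Use the usual readout: run both reactions on a gel, transfer to the nitrocellulose you have, and detect by streptavidin chemiluminescence. A clear smear that appears only with ligase means that the enzyme works.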